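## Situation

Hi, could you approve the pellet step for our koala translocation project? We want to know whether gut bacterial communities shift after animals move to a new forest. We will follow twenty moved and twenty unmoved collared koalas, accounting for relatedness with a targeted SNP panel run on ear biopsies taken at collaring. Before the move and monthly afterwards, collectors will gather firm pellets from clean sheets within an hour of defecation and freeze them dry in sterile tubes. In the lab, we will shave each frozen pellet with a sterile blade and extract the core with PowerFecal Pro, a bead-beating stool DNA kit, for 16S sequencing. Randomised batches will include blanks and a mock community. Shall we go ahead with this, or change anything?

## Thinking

Before I approve this, I want to know whether the pellet handling could make moved koalas look different even if their gut bacteria stayed the same.

The new forest will have different bacteria in its soil, dust and leaves, so environmental contamination would follow the treatment exactly. But the pellets land on clean sheets, are collected within an hour and have their surfaces removed. Against the dense bacterial population of a faecal core, whatever remains should be negligible. Growth after defecation could also vary with local weather, but an hour followed by freezing leaves little opportunity, particularly in the interior of a firm pellet.

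Does shaving discard something we need? The outer layer is where shed koala cells are concentrated, which would matter if we were genotyping from pellets. Here relatedness comes from ear biopsies, so that loss costs nothing. The core may underrepresent mucus-associated bacteria, but it does so for both groups at every visit, and it remains a sensible sample of the luminal community.

Diet is the more interesting route. Different eucalypts could put different amounts of tannins and chloroplast DNA into the pellets, and the mock community would not reveal either. Still, this kit is designed to remove stool inhibitors, and serious inhibition would show up as weak or failed libraries. Chloroplast reads identify themselves in the sequences and are removed in ordinary processing. If new leaves change the bacteria themselves, that is part of the effect we are looking for.

Extraction bias and drift seem no more threatening. Bead beating handles tough cells reasonably well, randomisation keeps batch separate from treatment, and the blanks and mock will reveal contamination or a poor run. Baseline samples account for individual differences, while the unmoved animals show what the seasons do without a move.

None of these gives me a credible way for the pellet step to manufacture or conceal a substantial shift. I am confident enough to approve it, and we should go ahead with collection, shaving and extraction exactly as described.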